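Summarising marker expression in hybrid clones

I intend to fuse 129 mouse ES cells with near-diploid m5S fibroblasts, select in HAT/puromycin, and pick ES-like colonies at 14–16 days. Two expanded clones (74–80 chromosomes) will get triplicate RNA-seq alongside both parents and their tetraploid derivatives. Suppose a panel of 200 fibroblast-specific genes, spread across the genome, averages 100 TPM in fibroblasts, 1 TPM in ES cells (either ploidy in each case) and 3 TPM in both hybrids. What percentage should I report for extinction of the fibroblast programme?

Let's first ask what a hybrid would read if nothing were switched off. TPM is a share of the transcript pool, and the hybrid contains two genomes. If each contributed equally and kept its own programme, we would expect (100 + 1)/2, or 50.5 TPM. Complete extinction would give 1 TPM. Our 3 TPM therefore represents (50.5 − 3)/(50.5 − 1), or about 96%. Comparing directly with fibroblasts gives 98%, which counts a little dilution as silencing. The tetraploid controls show that ploidy alone does not shift the panel, but they do not remove this mixing effect.

We have assumed equal RNA contributions, so let's see how much that matters. If the fibroblast side supplied only a quarter of the transcripts, our baseline would be about 26 TPM and extinction 92%. At three quarters, we would get 97%. The conclusion holds across that range.

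Could the fibroblast chromosomes simply be missing? With 74–80 chromosomes against an expected 80 or so, we have lost about six at most, on balance. Even if all six came from the fibroblast, that is roughly 15% of its set, and our panel is spread across the genome. The baseline would fall to about 43 TPM and extinction to 95%. Explaining the result by loss would require nearly the whole fibroblast genome to vanish and be replaced by extra ES chromosomes, which is very unlikely in these selected clones.

We should report about 96% extinction of the panel's mean expression, relative to an equal mixture of the parents, with the ES level as the floor. That is near-complete silencing in these two ES-like clones, and we should give the 100, 1 and 3 TPM values alongside it.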